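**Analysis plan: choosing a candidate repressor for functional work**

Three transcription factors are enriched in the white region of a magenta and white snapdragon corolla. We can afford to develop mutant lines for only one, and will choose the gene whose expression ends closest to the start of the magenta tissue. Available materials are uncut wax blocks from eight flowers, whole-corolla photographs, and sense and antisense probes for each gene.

**Reference boundary.** The ranking depends on locating magenta cells in each hybridized section. Projecting from corolla photographs introduces curvature and shrinkage errors that could reorder the candidates. We will instead use pigment within the sections, which can withstand embedding but is lost during dewaxing and hybridization.

**Acquisition.** A trial section from each block will be examined unstained. Where colour is distinct, every section will be photographed in wax at constant brightfield settings. No slide will be dewaxed until its images are approved. Identical fields will be captured after signal development.

**Scoring.** Image pairs will be registered on anatomical features, with some withheld to estimate error. Pigment and expression edges will be marked independently, and the intervening epidermal cells counted and summarized per flower. Sense controls will test for residual colour.

**Decision.** The smallest consistent offset will determine our choice. Candidates differing by less than the registration error will be tied.

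**Limits.** The positional accuracy of retained pigment is unmeasured, so differences of a few cells will require checking against fresh tissue. Blocks without clear colour will be mapped from photographs and reported separately.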